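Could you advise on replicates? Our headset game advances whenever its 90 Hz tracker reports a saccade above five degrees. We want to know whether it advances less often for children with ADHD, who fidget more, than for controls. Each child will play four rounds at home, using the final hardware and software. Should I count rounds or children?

Your groups may be tracked unequally well, and any score sensitive to recording quality can separate people whose behaviour is identical. Fidgeting can interrupt tracking, and the gaps probably shorten measured saccades. For a claim about children's eyes, you would therefore report a fit with percent invalid samples as a covariate, even if ADHD caused the loss.

That error requires treating the tracker's output as a stand-in for real movement. Your question concerns the output itself. The game fails to advance whether a saccade was small or merely recorded as small, and both belong in your answer.

So count children, and make no adjustment for loss. Average advances per minute over each child's four rounds, compare the groups allowing for age and sex, and give the difference with its confidence interval.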